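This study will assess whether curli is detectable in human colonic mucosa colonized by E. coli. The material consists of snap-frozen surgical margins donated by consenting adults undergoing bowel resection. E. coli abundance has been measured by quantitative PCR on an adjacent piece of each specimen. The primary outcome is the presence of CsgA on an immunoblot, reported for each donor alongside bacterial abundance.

Specimens will be scored only after their SDS-insoluble fraction has undergone three rounds of fresh 90% formic acid, freezing (−80°C, 1 hour) and lyophilization (24 hours). A single round can leave tissue curli unable to enter the gel, producing false negatives. Membranes will therefore include the wells.

Monomer or dimer absent from uncolonized control tissue will count as positive. Well-only signal will be classed as unresolved and prompt further rounds. As this approach is untested for human tissue and E. coli, we will check that signal shifts into bands across aliquots receiving zero, one and three rounds.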